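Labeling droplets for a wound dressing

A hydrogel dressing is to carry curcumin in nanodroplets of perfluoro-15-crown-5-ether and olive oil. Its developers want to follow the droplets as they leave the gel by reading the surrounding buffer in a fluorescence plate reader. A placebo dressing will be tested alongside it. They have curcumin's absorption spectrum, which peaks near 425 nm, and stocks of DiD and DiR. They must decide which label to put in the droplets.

DiR is the better first candidate. Curcumin lowers DiD fluorescence in this carrier, while DiR, only two carbons longer, is essentially unaffected. With DiD, the medicated dressing would appear to release fewer droplets even if release were equal.

The spectra give no warning, because separation excludes only direct absorption and resonance energy transfer. Drug and dye share a thin layer of oil and cosolvent at roughly ten times their nominal concentrations, where other interactions become possible. The mechanism is unknown and the evidence is limited, so confirm the choice before casting any gels.

For each dye, prepare emulsions with and without curcumin, keeping oil, cosolvent and processing identical. Resuspend them and read triplicates at fixed gain, neat and in twofold water dilutions to 1:16. Use 644/665 nm for DiD and 750/780 nm for DiR. At every dilution, calculate R = (loaded − blank)/(drug-free − blank). Accept a dye if R equals 1 within the variation between independent batches. If neither qualifies, give each formulation its own calibration curve.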